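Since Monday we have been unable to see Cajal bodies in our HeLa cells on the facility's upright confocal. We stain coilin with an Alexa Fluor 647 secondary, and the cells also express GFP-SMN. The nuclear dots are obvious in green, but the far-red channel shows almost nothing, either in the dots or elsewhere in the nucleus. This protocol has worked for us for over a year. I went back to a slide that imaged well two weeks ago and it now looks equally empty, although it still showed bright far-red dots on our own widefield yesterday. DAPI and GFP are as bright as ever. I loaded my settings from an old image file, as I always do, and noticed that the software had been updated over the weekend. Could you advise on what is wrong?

The fault is almost certainly in the confocal's far-red channel, most likely because the updated software did not restore your old settings correctly. Your old slide is still bright on the widefield, which clears the staining, so there is no need to replace antibodies or restain.

Put that slide on and build a fresh Alexa Fluor 647 configuration using the dye assistant, without loading the old file. Check that the 633 or 640 nm laser is on and enabled at your usual power, that the main dichroic suits that line, and that detection covers roughly 650 to 720 nm. Confirm that the detector is active, with normal gain and a pinhole near 1 Airy unit, and that the display range is sensible. If the dots return, save this as your new preset and compare it with the old image's metadata to see what changed.

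If it is still empty, the next suspect is the red laser or its shutter, which may have failed to initialize after the update. Ask the facility to do a full restart and test a far-red reference slide. A quick way to separate excitation from detection is to scan with only the red laser while recording the transmitted light detector, if one is fitted. No transmitted image, when 488 nm gives one, means red light is not reaching the sample. A normal image points toward the emission filters or detector, so try sending far-red to the detector that works for GFP.

Tell the facility manager today, mentioning the update and your two-microscope comparison, as other users may be affected and a laser or driver fault will need their attention. In the meantime, your widefield should be adequate for counting Cajal bodies, or a 568 secondary would let you use the confocal if that channel works. Once it is fixed, reimage a control before comparing intensities with data from before the update.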